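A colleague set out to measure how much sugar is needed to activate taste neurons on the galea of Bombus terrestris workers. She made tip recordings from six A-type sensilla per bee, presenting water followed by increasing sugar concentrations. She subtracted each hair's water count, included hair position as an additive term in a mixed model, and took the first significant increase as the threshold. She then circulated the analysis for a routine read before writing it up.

Recordings like these capture whatever fires when an aqueous solution meets the hair, including responses to water itself. Numbered from the tip, sensilla 4–6 respond to water more than sensilla 1–3 do. Sorting has not separated that activity from the main sugar neuron's, and one cell may produce both.

Her two corrections treat this background as fixed. Yet lactose, xylose and mannose, which do not stimulate the hair, switch it off above approximately 10 mM. If her sugar acts similarly, each corrected value equals the sugar-evoked spikes minus the suppressed water spikes. The shortfall can approach the whole water response, and it affects half her recordings. Her threshold may be too high, although by how much is unknown. Abandoning the blank would risk the opposite error.

The essential revision is to estimate the threshold from sensilla 1, 2 and 3 in every animal, setting the others aside. The full procedure is as follows.

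1. Confirm the quiet positions by comparing water responses across all six, and follow any residual firing through a lactose series. This matters because the pattern is known from only one subspecies. Settle the selection without reference to the sugar responses.
2. For any new recordings, present demineralized water before the sugars and rest each hair for three minutes or more between contacts.
3. Use a one-second counting window starting 0.1 seconds after the contact artifact.
4. Assign spikes by their intervals, since waveforms are unreliable. Retain single spikes and bursts spaced at 5–10 ms. Where two fall less than 2.5 ms apart, exclude one as another neuron's.
5. Without averaging hairs, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Make concentration a factor that includes water, and let residual checks guide the error distribution.
6. Give the lowest concentration that significantly exceeds water after adjustment for multiple tests, alongside the next lower concentration.

Her write-up should present this as a threshold for those sensilla, which need not equal what the bee can detect behaviorally.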